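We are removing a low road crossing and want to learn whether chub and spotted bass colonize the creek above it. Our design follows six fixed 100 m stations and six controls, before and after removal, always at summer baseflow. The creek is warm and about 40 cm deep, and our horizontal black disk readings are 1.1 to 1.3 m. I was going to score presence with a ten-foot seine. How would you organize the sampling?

I would snorkel every station, both before and after removal. A short seine could miss fish already upstream and overlook later arrivals, whereas snorkeling often detects such species two to three times as frequently. Your marginal clarity also handicaps a net, and your depth helps only an underwater observer. Confirm that you can identify fish at a meter, then work upstream in daylight at about 2 m per minute, at least twice each summer. Since the advantage varies among species, seine a few stations immediately afterward to check it.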